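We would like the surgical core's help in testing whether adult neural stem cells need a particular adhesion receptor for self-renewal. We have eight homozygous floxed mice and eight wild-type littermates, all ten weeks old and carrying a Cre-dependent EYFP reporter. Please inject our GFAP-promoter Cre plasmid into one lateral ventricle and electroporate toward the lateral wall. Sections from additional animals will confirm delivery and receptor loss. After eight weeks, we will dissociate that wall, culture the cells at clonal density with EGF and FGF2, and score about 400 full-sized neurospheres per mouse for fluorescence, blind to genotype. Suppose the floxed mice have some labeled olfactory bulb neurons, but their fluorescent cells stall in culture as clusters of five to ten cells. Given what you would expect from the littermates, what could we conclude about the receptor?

The stalled clusters can implicate the receptor only if labeled cells that retain it go on to make full spheres. Your littermates control for Cre toxicity and surgical injury, blinding protects the scoring, and the sections will check receptor loss. Plasmid dilution is also harmless, since the reporter stays on after recombination. But would the littermates produce fluorescent spheres at all?

Electroporation from the ventricle reaches a limited patch of cells touching its surface. Those using the GFAP promoter include largely quiescent stem cells and probably some ependymal cells. EGF and FGF2, however, mainly grow spheres from activated stem cells and transit-amplifying progenitors. Quiescent stem cells seldom respond, and ependymal cells do not make self-renewing spheres. Over eight weeks, many labeled cells that did activate will have been used up, their descendants migrating to the olfactory bulb. The fluorescent cells left in the wall may therefore be mostly poor sphere formers, mixed with a great excess of unlabeled progenitors.

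I would consequently expect few fluorescent full-sized spheres from the littermates, possibly none, although continued activation of labeled stem cells could supply some. If one sphere founder in a thousand were labeled, scoring 400 would yield about three fluorescent spheres across all eight controls. Even complete failure in the floxed mice would then be hard to distinguish from chance. Wild-type fluorescent cells might also stall at five to ten cells, and a count restricted to full-sized spheres would never record it.

The labeled bulb neurons show that some recombined cells produced neurons at some point. That could happen with either normal or defective self-renewal, so it does not settle the matter.

On these observations, you could not conclude that the receptor is either required or dispensable. Before we operate on your sixteen mice, I would take a few wild-type reporter animals through the full eight weeks and measure what fraction of their plated fluorescent cells stall or form spheres. Only if they readily form spheres would I commit the cohort to this assay.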